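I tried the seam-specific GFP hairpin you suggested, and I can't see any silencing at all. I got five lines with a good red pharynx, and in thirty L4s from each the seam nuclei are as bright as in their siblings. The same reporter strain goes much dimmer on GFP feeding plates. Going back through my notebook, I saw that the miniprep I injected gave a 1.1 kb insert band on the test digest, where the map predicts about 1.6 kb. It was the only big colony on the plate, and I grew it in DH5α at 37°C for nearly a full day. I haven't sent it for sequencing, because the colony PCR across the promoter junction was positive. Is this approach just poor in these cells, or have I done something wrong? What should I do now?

Your hairpin has most likely lost part of its inverted repeat in the bacteria. A band 500 bp short, from the one big colony, after long growth in DH5α fits a deletion, and junction PCR wouldn't detect it. The feeding result shows that these cells can silence GFP.

Digest the injected prep with enzymes that release each arm separately, or send it for whole-plasmid sequencing. Sanger reads often stall in hairpins.

Then rebuild from the ligation or a verified earlier stock in NEB Stable or Stbl3 at 30°C. Pick six to eight small colonies, harvest before saturation, and keep a spacer or intron of at least 100 to 200 bp between the arms. Digest the very prep you will inject. Three new lines are enough, scored against non-array siblings at identical exposure.

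If the repeat keeps collapsing, coinject separate sense and antisense fragments, each driven by the seam promoter, at about 20 to 50 ng/µl each. PCR fusions work and avoid bacteria entirely.

Should a verified construct still fail, drive mCherry from the same promoter to check that it is active early and in every seam cell, since existing GFP takes time to disappear.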